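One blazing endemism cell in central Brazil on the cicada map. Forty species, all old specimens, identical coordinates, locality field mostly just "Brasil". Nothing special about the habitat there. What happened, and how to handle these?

Those specimens were almost certainly georeferenced to the centre of the country. Someone, or some software, turned "Brasil" into a point, and forty species collected in unknown places landed in one cell. Any with few or no other records then look like narrow endemics, which is why the score is so high.

To confirm it, look at the coordinates. Common defaults for Brazil are 10°S, 55°W and about 14.24°S, 51.93°W. The georeference remarks may also mention a centroid, or give an uncertainty of a thousand kilometres or more. Even if the point matches neither, a country-only label cannot support a grid cell.

I would handle them this way:

- Flag the records as country-level and exclude them from the spatial analysis, but keep them in the database, since they still serve for a national checklist.
- Check the minority with fuller locality text, and georeference them individually. Use them only if the uncertainty is smaller than about a cell.
- Rebuild the ranges before rescoring. Masking the cell is not enough, because the false point also stretches hulls and distorts distribution models for species with good records elsewhere.
- List species left with no usable records as "Brazil, locality unknown", and report how many there are.
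- For types and other important specimens, try the original description, later revisions, accession registers and the collector's itinerary. Much early Brazilian material came from around Rio de Janeiro, Bahia or the Amazon river towns, but that is only a lead for searching.

The same problem probably occurs less visibly at state centroids, capitals and the centres of neighbouring countries. In R, CoordinateCleaner's cc_cen, cc_cap and cc_inst functions will flag many of these, along with museum addresses. Sorting coordinate pairs by number of species and reading the localities for the top twenty catches others.

When you rerun, reset the colour scale, as that one cell may have been hiding your real centres.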